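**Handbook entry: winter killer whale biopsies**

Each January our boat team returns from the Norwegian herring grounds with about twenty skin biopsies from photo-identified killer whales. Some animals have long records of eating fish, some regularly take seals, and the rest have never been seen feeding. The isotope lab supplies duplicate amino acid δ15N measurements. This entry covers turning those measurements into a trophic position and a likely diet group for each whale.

In killer whale skin, the glutamic acid–phenylalanine gap grows less per trophic step than the standard equation assumes, leaving trophic position (TP) about two levels short. Proline gives more believable estimates.

1. Reject peaks below the size at which duplicates diverge, because their noise carries into TP.
2. Compute **TP = 1 + (Pro − Phe − 3.1)/4.5** for whales of known diet first. Compare it with one plus the diet-weighted mean prey TP, and stop if agreement is poor. Other laboratories have had uneven success, so repeat this for every new species, tissue or population.
3. Apply the same constants to the remaining whales, since their diets are unknown.
4. Compare animals only within one population and tissue. They share much of the roughly 1.5-level uncertainty, whereas different species can be misranked.
5. Cluster untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values by Euclidean distance and complete linkage, naming clusters from known feeders. This is needed because neither TP nor threonine dependably reveals occasional seal-eating.
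6. Record biopsy dates, because skin reflects only recent months.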